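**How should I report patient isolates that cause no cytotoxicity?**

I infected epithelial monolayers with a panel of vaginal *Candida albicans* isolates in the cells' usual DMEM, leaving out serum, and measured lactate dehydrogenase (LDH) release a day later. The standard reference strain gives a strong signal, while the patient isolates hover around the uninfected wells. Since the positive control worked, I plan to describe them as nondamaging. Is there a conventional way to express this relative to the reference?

Hold off on that description until you have repeated the experiment in RPMI-1640. *C. albicans* injures epithelium by forming hyphae that release candidalysin. In serum-free DMEM, vaginal isolates mostly stall as yeasts or stubby germ tubes, whereas the unusually filamentous reference still does damage. Your control therefore shows that the kit works, but says little about whether the other strains had a chance to act. RPMI lets most of them filament.

Here is how to redo it.

1. Plate roughly 5 × 10⁴ cells in each well of a 96-well plate. Let them reach confluence, ideally in RPMI plus 10% serum.
2. Switch to serum-free RPMI the night before infection.
3. In the morning, give each well 100 µL of fresh RPMI lacking both serum and phenol red.
4. Suspend the yeasts in that medium too, and deliver one per 100 epithelial cells. For 5 × 10⁴ cells, use 100 µL at 5 × 10³/mL. Include uninfected and reference wells on each plate.
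5. Allow 24 hours at 37°C with 5% CO₂, spin the plate gently, and take supernatant for the LDH reading.
6. Express each result as 100 × (isolate − uninfected)/(reference − uninfected). Scores of about 10–30% are typical.

Don't try to rescue DMEM with serum, which raises the LDH background and produces hyphal clumps even in weakly filamenting isolates. Reading IL-8 instead is unlikely to help, because that response also depends on candidalysin. Whether a larger inoculum would compensate is unknown.

The basis for this advice is narrow: it covers vaginal isolates on A431 cells, and the failure in DMEM is thinly documented. You can check it by running a few isolates in both media. Confirm that uninfected cells tolerate the change, look for hyphae, and see whether the signal exceeds background on separate days.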